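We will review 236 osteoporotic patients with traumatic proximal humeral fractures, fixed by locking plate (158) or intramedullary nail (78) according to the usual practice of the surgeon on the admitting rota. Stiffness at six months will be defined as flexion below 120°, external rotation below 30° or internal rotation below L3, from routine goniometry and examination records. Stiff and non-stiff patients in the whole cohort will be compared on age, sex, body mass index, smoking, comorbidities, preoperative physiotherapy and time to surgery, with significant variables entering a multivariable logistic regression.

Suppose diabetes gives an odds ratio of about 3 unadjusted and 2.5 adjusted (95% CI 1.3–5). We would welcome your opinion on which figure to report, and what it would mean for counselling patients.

Plates and nails are pooled, and the two operations may carry different risks of stiffness. To account for the diabetes association, however, the implant would need both a strong effect on stiffness and a marked imbalance between diabetic and non-diabetic patients. Here it follows the admitting rota, which should be essentially unrelated to diabetes, and a chance imbalance among 236 patients is very unlikely to produce an odds ratio of 2.5. Pooling is reasonable.

Report the adjusted odds ratio of 2.5 (95% CI 1.3–5) as the main result, naming the covariates, with the unadjusted figure alongside. The modest fall from 3 suggests that the other modelled factors explain only a small part of the association.

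Patients with diabetes can be told that they are more likely to have a stiff shoulder at six months, although the size of the increase is imprecise. Because stiffness is common, 2.5 times the odds means less than 2.5 times the risk: an illustrative 20% baseline would become about 38%. Quote your cohort's absolute risks, and offer these patients closer follow-up of shoulder movement.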